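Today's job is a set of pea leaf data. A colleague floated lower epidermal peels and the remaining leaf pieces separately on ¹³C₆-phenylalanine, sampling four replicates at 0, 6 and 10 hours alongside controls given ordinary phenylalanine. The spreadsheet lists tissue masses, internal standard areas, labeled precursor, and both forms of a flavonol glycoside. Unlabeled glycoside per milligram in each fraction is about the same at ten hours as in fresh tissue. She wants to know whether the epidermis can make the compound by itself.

Labeled product in a tissue reflects what was retained as well as what was made. That matters when peels lose their contents in medium, as lupin epidermis does with its alkaloids. An active tissue can then look inactive, and I would have to feed whole leaves through the petiole and peel at harvest.

The test is to compare the unlabeled pool before and after incubation, and her spreadsheet already does that. Both fractions kept their glycoside throughout. I can analyze the separate incubations as she intended.

First, I will divide each peak area by the internal standard area and tissue mass, since a peel weighs far less than the piece it came from.

Second, I will inspect the labeled product channel in the zero-hour samples and the controls fed ordinary phenylalanine. These give me the background to subtract. Any labeled peak should also elute with the unlabeled glycoside.

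Third, I will calculate percent labeling for every replicate as 100 × labeled / (labeled + unlabeled), and plot it beside labeled abundance over time. I want both because a large existing store can make substantial synthesis look like a small percentage.

Fourth, I will look at labeled phenylalanine in each fraction. If one took up much less, weak product labeling there could reflect supply, and I should not rank the tissues on that basis.

Finally, I will ask whether labeled glycoside in the peels rises above background consistently across replicates. If it does, they made it, because they had no connection to the rest of the leaf. I will ask her to confirm under the microscope that her peels are essentially free of mesophyll, as for any epidermal preparation.

My report will describe what the epidermis can make under these incubation conditions. That answers her question, and I see no reason to repeat the feeding with intact leaves.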